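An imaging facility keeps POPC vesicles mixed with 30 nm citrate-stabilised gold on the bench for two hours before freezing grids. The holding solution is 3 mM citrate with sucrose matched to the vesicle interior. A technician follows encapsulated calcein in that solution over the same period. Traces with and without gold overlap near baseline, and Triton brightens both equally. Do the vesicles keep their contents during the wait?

Begin with a sample whose dye is either trapped and dim or released and bright. Let B be the signal without gold and T the signal after complete lysis. Freeing a proportion r of the trapped dye produces the weighted average F = (1 − r)B + rT. It follows that r = (F − B)/(T − B).

Here F stays close to B while T is much larger, so r is close to zero. The steady baseline shows little spontaneous loss, and the equal Triton signals show that gold is not concealing release by quenching.

The medium complicates this reasoning when leakage is measured in NaCl and then ascribed to gold alone. In that case r can contain an effect of salt and gold together, which B cannot expose, and the assay should be rerun in sucrose. This technician has no added NaCl and has measured in the actual holding solution.

Accept the usual reading: calcein loss is negligible during the wait. Gold may still bind or become partly wrapped, which the grids can show.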